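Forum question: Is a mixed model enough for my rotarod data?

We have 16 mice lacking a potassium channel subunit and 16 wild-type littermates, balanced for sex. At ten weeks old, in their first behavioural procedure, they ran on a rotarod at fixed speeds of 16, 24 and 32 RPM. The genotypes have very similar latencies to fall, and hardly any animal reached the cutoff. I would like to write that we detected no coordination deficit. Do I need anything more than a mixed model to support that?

Best answer: The detail that matters is that this was their first behavioural procedure. With similar rotarod latencies, I always look at testing history, because time on the rod reflects learned skill as well as coordination. Impaired mice can sometimes catch up after a few earlier sessions, even if those used an accelerating protocol and the controls had just as many. In experienced animals, I would want the result checked in naive littermates or on an unfamiliar task.

Your mice had no earlier sessions to learn from, so the ordinary analysis is right. Fit latency against genotype, speed, sex and their interactions, with a random intercept for each mouse. Plot the data by trial and sex before pooling, since an average can conceal a brief or sex-specific difference. Then report the genotype difference with its confidence interval, so that readers can see how large a deficit remains plausible.

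If the model agrees with your impression, write: "In previously untested ten-week-old mice, we detected no coordination deficit at 16 to 32 RPM." You do not need another cohort.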